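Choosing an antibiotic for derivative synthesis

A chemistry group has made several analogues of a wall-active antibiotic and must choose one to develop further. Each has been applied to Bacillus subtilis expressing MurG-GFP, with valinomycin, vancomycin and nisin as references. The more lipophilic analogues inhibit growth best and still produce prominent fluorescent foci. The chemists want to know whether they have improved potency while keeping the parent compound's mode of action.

Prominent foci cannot establish that the mechanism is unchanged. When valinomycin depolarizes a cell, fluid membrane domains coalesce instead of dispersing, and MurG remains attached to them. An analogue that has become a simple depolarizer could therefore pass this test and misdirect the next round of synthesis.

Classify each analogue by the rest of its fluorescence. Large foci accompanied by small ones resemble valinomycin. Large foci without small ones resemble vancomycin, and displacement into the cytosol resembles the pore-forming lipid II binder nisin. Use doses that reduce growth by 50–70% without lysis, and image at both 10 and 30 minutes, because small foci become scarcer during prolonged depolarization. Compare potency only among analogues that share the parent's pattern.

This grouping is provisional, since each pattern derives from one drug. Before choosing, test depolarization with both DiSC3(5) and GFP-MinD. Then overlay GFP-MreB images taken 30 seconds apart. Complete overlap of unclustered, membrane-bound MreB supports retained inhibition of wall synthesis, whereas continued movement argues against it.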